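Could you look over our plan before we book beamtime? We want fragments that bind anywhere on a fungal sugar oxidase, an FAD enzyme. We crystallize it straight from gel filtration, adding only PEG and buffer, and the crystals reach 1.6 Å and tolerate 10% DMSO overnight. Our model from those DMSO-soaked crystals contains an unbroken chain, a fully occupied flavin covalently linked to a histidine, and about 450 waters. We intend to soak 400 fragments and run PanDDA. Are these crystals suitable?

Yes, use them as they are. Cofactor-dependent enzymes can cause trouble when an empty cofactor site leaves nearby loops mobile, because PanDDA then reports their variation between crystals as events. Your flavin is covalently attached and fully occupied after soaking, so you already have the holo enzyme, and extra FAD would have no site to fill. Collect your usual solvent-only controls, soak the 400 fragments at the DMSO level you have tested, and run PanDDA with your current model. Then inspect the event maps and build the convincing ligands as normal.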